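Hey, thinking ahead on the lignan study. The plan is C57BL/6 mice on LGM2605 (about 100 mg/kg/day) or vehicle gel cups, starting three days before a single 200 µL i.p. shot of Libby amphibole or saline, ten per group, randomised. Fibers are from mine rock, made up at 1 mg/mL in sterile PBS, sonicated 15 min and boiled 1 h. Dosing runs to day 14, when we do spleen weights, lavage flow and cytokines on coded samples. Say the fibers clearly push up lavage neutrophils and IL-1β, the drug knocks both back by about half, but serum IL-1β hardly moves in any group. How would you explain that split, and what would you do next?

Let's draw two boxes, peritoneum and blood, and follow what goes into each. PBS and the needle cause little lasting irritation, and the saline group covers the injection. Sonication disperses the fibers and may shorten some, while boiling leaves the amphibole essentially intact. Both fiber groups get the same preparation.

Boiling doesn't reliably destroy endotoxin, though, so could material from mine rock carry enough to mislead us? It could help prime IL-1β production, but a single trace dose mainly acts over hours to a few days. To explain day 14, it would have to rival 200 µg of persistent, inflammatory mineral. That is unlikely, and it wouldn't undo the drug comparison.

Next come the gel cups. Vehicle cups cover the gel itself, but mice may eat less after injection. That would make the dose uncertain and probably weaken the drug effect. Producing a false halving would take a substantial nutritional difference between groups, which should show in intake and body weight.

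Then we have collection. Clotting and storage can alter serum cytokines, but we hardly need selective loss to explain a flat result. Lavage samples the site where macrophages meet fibers and release IL-1β. Whatever escapes is diluted, bound by receptors and rapidly cleared, so serum often stays near the assay floor despite clear local inflammation.

We'd therefore read the split as local peritoneal inflammation that LGM2605 dampens, with little IL-1β reaching the circulation. Flat serum neither contradicts that effect nor excludes other systemic responses. Next, we'd check whether serum values were within the quantifiable range, express neutrophils as absolute counts, and look at spleen weight, serum IL-6 or serum amyloid A for systemic effects. Pro-IL-1β, mature IL-1β and cleaved caspase-1 in lavage cells and fluid would help separate reduced priming, reduced activation and simply fewer producing cells. Starting the drug after exposure would then test treatment as well as prevention.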